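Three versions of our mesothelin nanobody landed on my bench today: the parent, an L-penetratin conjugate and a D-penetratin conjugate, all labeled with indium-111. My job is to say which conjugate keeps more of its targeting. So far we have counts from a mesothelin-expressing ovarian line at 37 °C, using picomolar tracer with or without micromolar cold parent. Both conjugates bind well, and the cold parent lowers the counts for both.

Before ranking anything, I need to know what the cold parent is displacing. Although it has no peptide, it can reduce a penetratin conjugate's binding to cells without the target. Ranking by total minus blocked could reward displaceable stickiness. Nor is that difference a floor, since this error pushes it up and incomplete competition pushes it down.

1. The essential addition is a mesothelin-negative line, tested both with and without cold parent. I'll ask for a knockout of our line and run it beside the positive cells, keeping cell amount, tracer, blocker, time and temperature the same.

2. Each stereoisomer gets its own four conditions, since their backgrounds may differ. So does the labeled parent, which should be almost fully blocked on positive cells and hardly bind negative ones.

3. Because we work at 37 °C, I'll separate surface from internalized activity with a cold acid wash. All counts become percent of added activity per matched cell amount.

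4. For each conjugate, I'll calculate (positive total − positive blocked) − (negative total − negative blocked). With independent wells, the four standard errors add in quadrature. Dividing the estimate by the positive total gives the specific fraction.

5. I'll compare the blocked values between lines. Agreement supports the estimate. If more remains on positive cells, competition may be incomplete or the backgrounds unequal, so I'll titrate blocker on both and mark the result approximate.

If the negative cells show no drop, ordinary subtraction will do. If I can't obtain them, my table will say "blockable" and make no claim about mesothelin specificity.

I should tell the group that the evidence for this effect is narrow and the correction hasn't been validated. Trace receptor could also cause a drop on supposedly negative cells, so I'll check ours for mesothelin independently.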